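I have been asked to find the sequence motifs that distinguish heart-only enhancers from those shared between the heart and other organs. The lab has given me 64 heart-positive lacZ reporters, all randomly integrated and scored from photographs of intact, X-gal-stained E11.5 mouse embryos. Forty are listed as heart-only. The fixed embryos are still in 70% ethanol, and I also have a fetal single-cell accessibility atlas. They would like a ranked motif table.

My comparison depends on those forty labels, and photographs cannot establish them. Liver staining can be overlooked or credited to the heart, probably because the liver is coloured by blood and sits immediately below it. Shared enhancers could therefore be diluting my heart-only group. Checking just the doubtful embryos won't do, since convincing ones can be wrong too. I need sections before motifs.

1. I will rescore the photographs, judging liver separately and keeping its negatives provisional.

2. The forty get priority. To order them, I will take each enhancer's strongest overlapping peak, depth-normalise and log-transform its signal, and z-score across cell types. Those highest in liver populations, including erythroblasts, go first. Accessibility predicts activity too weakly to supply labels.

3. I will tell histology in writing to use no xylene, which can dissolve the blue product and leave false negatives. From 70% ethanol, embryos go through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes per bath. We should avoid xylene in dewaxing and mounting too.

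4. I need 5 µm sections through heart and liver, imaged in bright field without counterstain for the blue, and with haematoxylin and eosin for anatomy.

5. I will require stain inside liver cells on at least two sections, remembering the round, dark erythroblasts in the sinusoids. I will compare a nontransgenic embryo and check that the heart stain survived processing.

6. Three independent embryos must agree, where targeted integration would need two. Any new domain means cutting more. I will record positive/scorable counts and how each was examined.

Liver positives will join the shared group with their heart calls intact. Uncut negatives will read "not detected in whole mount" and stay out of the comparison. The general miss rate is unknown, so only my sections can tell me how many labels will change.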